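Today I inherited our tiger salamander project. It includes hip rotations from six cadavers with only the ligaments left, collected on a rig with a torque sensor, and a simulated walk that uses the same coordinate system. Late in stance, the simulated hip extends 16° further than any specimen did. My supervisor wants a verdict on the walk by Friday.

Sixteen degrees sounds fatal, but a normally walking salamander can go about 20° past such measurements, and individual cadaver maxima can lie some 40° apart. Six gently handled hips cannot set the species' limit. Those rough sizes rest on little evidence, so I need checks of my own.

I will list each hip's endpoints with their accompanying rotations, then see how densely and firmly extension was probed. For simulated rotation matrix A, I will take the smallest arccos((trace(AᵀB) − 1)/2) across cadaver poses B. Holding out each hip against the other five gives me a yardstick, although it cannot show whether all six were pushed too lightly. I will also rerun the model with measured and relaxed limits.

The test that matters most is a full-stride comparison with live salamanders, so I will look for biplanar X-ray recordings today.

If the bones stay articulated without overlapping and the gap resembles my yardstick, Friday's verdict will read: "Extension exceeds our sample by 16°. This alone does not rule out the walk, and confirming it requires in vivo kinematics."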